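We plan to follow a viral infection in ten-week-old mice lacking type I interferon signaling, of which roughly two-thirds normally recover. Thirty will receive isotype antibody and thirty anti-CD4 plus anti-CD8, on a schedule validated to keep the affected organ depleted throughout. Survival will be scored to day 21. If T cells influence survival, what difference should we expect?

Incomplete depletion is the usual worry, but the validated schedule answers it. More troubling is that one large removal is being asked to speak for two smaller ones. Where components hold each other in check, removing one changes what the others do, so effects need not add up. Deleting a binding domain from the protein talin, for example, can increase the amount of partner it captures, possibly by exposing other sites.

Here, losing either T cell subset may change the behaviour of the other, and neither planned group shows that state. We might see little difference even though each single depletion would sharply reduce survival, and wrongly call T cells irrelevant. Results vary, however. In some models combined depletion is the most lethal, so the pattern must be tested.

Because mice missing both subsets can outlive mice missing either, add concurrent anti-CD4 and anti-CD8 groups. Compare each depletion with control by log-rank test at 0.05/3. Record daily weights and day-21 tissue virus too, since doubly depleted survivors may recover slowly and clear virus poorly.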